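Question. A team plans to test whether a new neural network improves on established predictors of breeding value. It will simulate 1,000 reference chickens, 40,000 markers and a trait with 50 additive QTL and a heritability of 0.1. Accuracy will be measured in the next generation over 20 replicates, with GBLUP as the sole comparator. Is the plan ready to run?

Model answer. The plan uses one baseline on a problem with few real causes among many candidates. A baseline that cannot take advantage of such sparsity may be beaten by various methods that can, so outperforming it says little about a newcomer.

GBLUP is such a baseline, because its prior makes no distinction between markers. Ordinary decision trees can favour those close to major loci, which probably accounts for their success on sparse traits. The team could announce an advance when an existing tool would have done as well.

The plan therefore needs stronger comparators. A tuned random forest can exceed GBLUP's accuracy with about 50 additive QTL, and, on the limited simulation evidence available, 1,000 birds and low heritability encourage this. The team should add a forest and Bayesian variable selection, which also exploits sparsity. All models should be tuned on an extra replicate and compared in pairs on the same 20. Scenarios with 100 and 5,000 QTL are also needed, each reported separately, because the forest weakens as QTL are added while GBLUP stays about the same, changing which baseline the network has to beat.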